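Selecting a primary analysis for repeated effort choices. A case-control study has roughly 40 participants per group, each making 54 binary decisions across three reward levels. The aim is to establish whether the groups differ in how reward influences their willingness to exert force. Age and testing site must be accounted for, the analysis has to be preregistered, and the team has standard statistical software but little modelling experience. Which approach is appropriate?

Use a mixed-effects logistic regression on the individual choices, with the group by reward interaction as the primary test. It handles repeated binary decisions and is available in R, Stata and SPSS.

I would preregister the following:

1. Specify the model, which in R's lme4 is glmer(choice ~ reward * (group + age + site) + (1 + reward | id), family = binomial). This adjusts reward sensitivity for age and site too. Keep the random slope, since omitting it inflates false positives.
2. Centre age and code equally spaced rewards as -1, 0 and 1. Add required force if it varies.
3. Test the interaction with a likelihood ratio test at 0.05, reporting its odds ratio, 95% confidence interval and predicted probabilities.
4. If fitting fails, try another optimiser, then remove the intercept and slope correlation, then use logistic generalised estimating equations with robust standard errors.
5. Fix exclusions in advance, retaining people who always accept in the primary analysis unless they fail independent checks. They can be more common among patients, flattening that group's curve and hiding a high-reward deficit despite the random effects. This varies between samples, so compare their frequency by group with Fisher's exact test. Also report group contrasts at each reward with and without them, remembering that removal selects on the outcome.

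Treat reward as categorical if you expect a plateau. As a simple sensitivity check, regress each person's high minus low reward acceptance rate on group, age and site.

Run the script on simulated data before registering. Forty per group gives 80% power only for fairly large differences, around 0.63 standard deviations in measured slopes, and the reduced sample will be weaker.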